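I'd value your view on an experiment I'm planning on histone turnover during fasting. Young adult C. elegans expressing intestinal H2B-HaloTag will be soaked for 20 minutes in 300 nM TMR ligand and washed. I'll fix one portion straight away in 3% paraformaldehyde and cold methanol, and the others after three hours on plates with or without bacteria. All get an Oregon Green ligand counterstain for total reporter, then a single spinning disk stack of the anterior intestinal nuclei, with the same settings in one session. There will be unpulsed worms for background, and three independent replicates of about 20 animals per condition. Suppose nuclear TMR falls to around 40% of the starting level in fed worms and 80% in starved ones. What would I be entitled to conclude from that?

The first alternative to consider is that the dye faded while the protein stayed. TMR is covalently attached and fairly photostable, and each animal is imaged only once, after the same fixation and with the same settings. Imaging bleach therefore affects all groups alike. Room light would have to destroy half the dye specifically on the food plates to produce your gap, which is implausible.

Leftover ligand deserves a thought, since starved worms clear their guts more slowly and might keep labelling during the chase. To explain the whole difference, though, it would have to add 40% of the starting signal. The washed gut lumen holds very little at 300 nM, and ligand already inside cells reacts quickly with available tag, so I would expect a smaller contribution. A chase with a nonfluorescent blocking ligand would test this directly.

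Dilution is also unlikely to explain it. Adult intestinal nuclei do not divide, and their endoreduplication is essentially complete. Nuclear size could change with feeding, so use background-subtracted, integrated TMR per nucleus. Avoid relying on the ratio to Oregon Green, which labels only tag left unoccupied by TMR and so also responds to new synthesis.

You would be entitled to conclude that existing H2B-HaloTag is lost from anterior intestinal nuclei substantially more slowly during fasting, with 20% lost in three hours against 60% in fed worms. If decay is exponential, that implies rough half-lives of 9 hours and 2.3 hours, about a fourfold difference, although one chase time cannot establish the curve's shape. This is good evidence that feeding state regulates turnover of the reporter. It does not distinguish degradation from eviction and export, or show that native H2B turns over at the same absolute rates.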